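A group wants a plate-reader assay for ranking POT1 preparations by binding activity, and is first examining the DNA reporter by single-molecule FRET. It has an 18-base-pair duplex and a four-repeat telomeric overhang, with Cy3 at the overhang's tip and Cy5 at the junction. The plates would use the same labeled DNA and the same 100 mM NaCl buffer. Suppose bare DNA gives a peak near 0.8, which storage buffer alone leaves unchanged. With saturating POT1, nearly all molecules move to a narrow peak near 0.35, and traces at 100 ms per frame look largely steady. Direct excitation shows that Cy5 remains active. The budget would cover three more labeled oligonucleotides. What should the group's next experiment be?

The bare DNA's peak near 0.8 fits a folded quadruplex holding the dyes close together, and the move to 0.35 fits POT1 opening and occupying the overhang. That is a large change involving nearly every molecule, obtained with the same DNA and buffer that the plates will use. The question is whether anything remains that would spoil a ranking.

Loss of the acceptor could mimic low FRET, but direct excitation shows that Cy5 is active. Storage buffer has also been excluded as the cause. A contaminating nuclease would tend to release Cy3 or separate the dyes completely, which fits poorly with a steady, narrow peak at 0.35.

POT1 binding near the tip could brighten Cy3 and contribute to the apparent shift, so I would not convert these values into distances. However, that brightening would still report binding, and moving the dye would do little for the assay's purpose. Likewise, motion faster than 100 ms could be hidden in the traces, but a plate reader averages over it anyway. Neither possibility justifies buying new oligonucleotides.

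What the saturated sample cannot show is how the signal depends on the amount of protein. Four repeats can accommodate two POT1 molecules, so the response may not be linear with occupancy. Comparing complete curves against a common reference should handle that adequately. If binding is tight, the midpoints will mainly reflect active protein concentration, which is a useful basis for ranking preparations.

The group should now run a plate titration with the existing reporter, using about 10 nM DNA in low-binding wells and twofold dilutions of a reference preparation, and read the acceptor-to-donor ratio. I would include an independently prepared half-strength sample, which should need twice the volume to reach the midpoint. I would also reread the plate after thirty minutes to confirm that the signal has settled, since quadruplex opening can slow binding. I am fairly confident that this reporter will work, and would leave the oligonucleotide budget unspent.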